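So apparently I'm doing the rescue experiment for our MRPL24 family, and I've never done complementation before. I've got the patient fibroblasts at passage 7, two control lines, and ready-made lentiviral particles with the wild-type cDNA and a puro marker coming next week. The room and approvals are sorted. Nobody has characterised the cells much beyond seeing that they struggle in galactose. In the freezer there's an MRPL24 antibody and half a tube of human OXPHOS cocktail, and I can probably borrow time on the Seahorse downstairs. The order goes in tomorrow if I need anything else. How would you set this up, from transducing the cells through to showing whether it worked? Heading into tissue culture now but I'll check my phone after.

Tomorrow, order matching empty or GFP puro lentivirus as your negative control and a COX4 antibody, plus polybrene, puromycin, uridine and Seahorse consumables if needed. This week, freeze backup vials, run a puromycin kill curve (0.5 to 3 µg/mL), and blot patient against controls so you know what needs rescuing. Expect low MRPL24 and NDUFB8, and don't boil the samples.

The cocktail's MT-CO2 may fall too, but in fibroblasts with mitoribosome defects it can stay normal despite complex IV deficiency, so don't count that against the variant. Blot COX4 on a separate membrane (it runs near NDUFB8), and measure enzyme activity before calling complex IV spared.

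Transduce all three lines with each virus at about 50% confluence in six-well plates, overnight with 4 to 8 µg/mL polybrene. Try MOIs of 1 and 5, keeping the lowest that survives well. Start selection at 48 to 72 hours and continue until an untransduced well is dead. Expand as pools for two to three weeks in high glucose with pyruvate and 50 µg/mL uridine.

Then blot three separate harvests for MRPL24, COX4 and the cocktail subunits, and compare growth in glucose-free medium with 10 mM galactose and dialysed serum. Rescue means that MRPL24, the subunits that were low and growth recover towards control levels with the cDNA but not the control virus. Seahorse is a useful extra, at about 15,000 cells per 96-format well, normalised to cell count. Include FCCP, since maximal respiration may show rescue more clearly than basal.

If MRPL24 doesn't rise, increase the MOI. If it rises without rescue, allow two more weeks before questioning the gene. Should the control virus arrive late, start anyway with mock-transduced cells and add it afterwards.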